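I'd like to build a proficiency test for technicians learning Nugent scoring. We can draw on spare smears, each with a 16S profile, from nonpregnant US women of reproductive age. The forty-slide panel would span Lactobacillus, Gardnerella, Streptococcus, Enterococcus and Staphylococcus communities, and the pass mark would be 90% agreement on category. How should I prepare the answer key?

Part of your panel lies outside what the scoring scheme was devised to classify. Wherever that happens, an answer worked out from a specimen's composition may differ from what a competent observer records, and a key made that way passes its own error on to the candidate.

The tempting shortcut is to convert each profile to morphotypes and total the points. It generally works for your Lactobacillus and Gardnerella slides. For Enterococcus and Staphylococcus it gives 4–6, whereas such smears most often receive 0–3. With only four disagreements allowed, you could fail a capable trainee on those slides alone. Whether the gap reflects sparse rods, other cells being counted as lactobacilli, or something else is unresolved.

Base the key on the slides themselves, since a small share of Lactobacillus reads does not reliably raise the score. Have two experienced readers score each one without seeing its profile, using boundaries of 0–3, 4–6 and 7–10. Tabulate their results by subtype, keeping Streptococcus, Enterococcus and Staphylococcus separate. Expect mainly low scores for the last two, but retain higher ones that the readers confirm. Where they disagree, have them record rods and cocci separately, and drop any slide they still cannot settle.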